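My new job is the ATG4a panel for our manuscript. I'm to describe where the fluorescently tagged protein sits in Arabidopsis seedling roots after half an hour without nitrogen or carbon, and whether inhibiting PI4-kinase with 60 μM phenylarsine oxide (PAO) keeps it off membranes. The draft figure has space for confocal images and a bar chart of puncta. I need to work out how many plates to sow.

Above all, I must fractionate roots treated exactly like the imaged ones. With PAO, tagged ATG4a loses most puncta and appears cytosolic although some stays in the crude membrane pellet, so pictures can't establish that it is off membranes.

I'll clear lysates twice (1,600 × g, 15 minutes), give half of each 1% Triton X-100, and pellet membranes (137,000 × g, 20 minutes). Then I'll probe lysate, supernatant and pellet for ATG4a, with PIP2;7 for membranes and UGPase for soluble protein. I'll call retained signal membrane-associated only if it depends on starvation and Triton releases it along with PIP2;7.

ATG8 lipidation gets a separate 13% gel with 6 M urea, using pellets from the same time point and an atg5 null to identify the band.

If puncta fall while pellet signal persists, my legend will give both findings and the lipidation result, with the blocked step left undecided. I'll sow enough for imaging and blots of fed and starved roots, each with and without PAO, plus the mutant.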